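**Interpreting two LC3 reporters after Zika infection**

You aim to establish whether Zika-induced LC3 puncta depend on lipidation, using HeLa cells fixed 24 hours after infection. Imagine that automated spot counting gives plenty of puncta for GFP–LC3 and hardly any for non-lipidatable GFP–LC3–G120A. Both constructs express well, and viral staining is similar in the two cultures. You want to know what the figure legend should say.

**Diagnosis.** This pattern is expected, and it does not show that lipidation is required. In Zika-infected HeLa cells lacking ATG5, and therefore lacking lipidation, both constructs form puncta. Imaging more wild-type cells will not reveal this.

**Possible causes.** Native lipidated LC3 might outcompete the mutant, or the loss of ATG5 might create sites where it can gather.

**Fix.** Repeat the experiment with an ATG5 knockout beside its parental line.

1. Challenge the knockout with 50 μM chloroquine and blot for LC3. Accept the clone only if LC3-II is missing.
2. Express the constructs one at a time in both lines, and analyze cells within the same range of GFP brightness.
3. Run three conditions for each of the four groups: mock, Zika and two hours of starvation. If starvation induces spots anywhere except parental cells with normal GFP–LC3, recheck the lines, plasmids and detection threshold.
4. Express each result as puncta per cell above that group's own mock level. Do not borrow the parental baseline for the knockout.
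5. Counterstain for p62 and a replication-membrane marker such as NS4B. Knockouts hold excess p62, which binds G120A, so treat p62-positive spots away from viral membranes as likely aggregates.
6. To address normal cells, wash soluble protein out of mock and infected parental cultures with saponin. Blot the remainder for endogenous LC3, normalizing to a membrane protein.

**What to write.** Once both constructs are seen on viral membranes in the knockout, state that recruitment in those cells occurs without lipidation. If infection also increases retained LC3-I in the parent, add that the data support the same conclusion in normal HeLa cells.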